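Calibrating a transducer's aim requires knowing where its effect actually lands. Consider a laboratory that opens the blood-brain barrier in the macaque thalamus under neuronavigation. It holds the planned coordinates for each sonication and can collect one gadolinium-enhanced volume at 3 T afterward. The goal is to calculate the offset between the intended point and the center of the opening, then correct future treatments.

A centroid shifts whenever faint leakage is missed or vessels are included. MPRAGE risks the former, while FLASH, despite its flatter background, invites the latter. Acquire T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE; TR 700 ms, TE approximately 6.4 ms), which attenuates flowing blood while preserving tissue enhancement. Register the volume, outline the leakage, reject residual veins, and subtract the planned coordinates from the outline's centroid. Because the accuracy gain is unquantified and findings vary by laboratory, check the outlines against gradient echo images before adjusting the aim.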